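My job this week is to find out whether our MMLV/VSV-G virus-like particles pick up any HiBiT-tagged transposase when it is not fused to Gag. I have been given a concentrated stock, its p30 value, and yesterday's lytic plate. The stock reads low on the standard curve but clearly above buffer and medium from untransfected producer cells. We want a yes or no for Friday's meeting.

I cannot answer from this plate. These particles can generate signal without HiBiT, which neither blank would reveal, so a reading this low might contain no transposase signal at all.

I need three independent untagged-transposase preparations, made and concentrated the same way, then read beside the stock. Staying in the linear range, I will subtract buffer, scale the controls to the stock's p30 input, and deduct their average. Only an excess greater than three standard deviations of those controls counts as detection. Short of that, I will write “undetected above particle background.”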